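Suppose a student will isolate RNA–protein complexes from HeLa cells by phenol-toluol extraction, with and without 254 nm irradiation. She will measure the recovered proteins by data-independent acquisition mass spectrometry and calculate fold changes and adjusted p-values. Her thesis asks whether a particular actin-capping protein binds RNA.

She should purify the complexes with lithium chloride and test for an RNase-dependent gel shift before claiming binding.

Question 1: Why wouldn't a convincing p-value suffice?

Answer: Across several phase-separation protocols, UV increases the recovery of some protein bearing no detectable RNA. That increase can be statistically significant. Complexes probably carry free protein along, but this is unproven, and RNA loss during handling remains possible. Her next step is the same either way.

Question 2: What should she do at the bench?

Answer: She should emulsify 200 µL of material suspended in guanidinium-phenol with about 7% chloroform, then layer on four parts of 3.75 M lithium chloride in 50% isopropanol. After at least four slow inversions with one-minute rests, she vortexes, pellets and washes it, removes DNA, and reprecipitates. Before using any protease, she incubates equal aliquots with and without RNase for two hours at 37 °C, then immunoblots with input and unirradiated controls.

Question 3: What can she conclude?

Answer: Provided nucleolin responds and β-tubulin doesn't, a clear RNase-induced gain at the candidate's normal mass, confined to irradiated samples, justifies reporting binding. Without it, she should call the protein unproven and pursue an independent in-cell assay.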